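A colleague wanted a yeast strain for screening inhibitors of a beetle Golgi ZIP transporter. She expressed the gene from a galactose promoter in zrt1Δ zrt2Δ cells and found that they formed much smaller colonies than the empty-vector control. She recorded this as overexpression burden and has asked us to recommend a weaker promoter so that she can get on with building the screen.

Most people would turn down expression or supplement zinc, but the first could erase her screening signal, and further sickness from the second would be ambiguous. A Golgi ZIP can apparently overload the cytosol with zinc even in this uptake-deficient host. She should first spot both strains on galactose with and without 20 µM TPEN, a cell-permeable chelator, using less if the control suffers. If the ZIP strain itself improves, that is consistent with transport into the cytosol, since chelation should not relieve protein burden. She could then screen for restored growth.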